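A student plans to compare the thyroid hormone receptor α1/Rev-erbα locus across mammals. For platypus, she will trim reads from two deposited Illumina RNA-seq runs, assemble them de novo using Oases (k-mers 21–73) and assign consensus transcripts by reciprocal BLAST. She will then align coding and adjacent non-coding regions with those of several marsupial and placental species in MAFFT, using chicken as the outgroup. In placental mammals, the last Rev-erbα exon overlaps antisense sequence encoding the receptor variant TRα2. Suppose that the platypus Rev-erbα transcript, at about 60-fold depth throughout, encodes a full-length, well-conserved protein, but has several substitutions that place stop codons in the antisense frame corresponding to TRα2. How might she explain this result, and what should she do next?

The obvious reading is that platypus makes normal Rev-erbα but cannot make a placental-type TRα2. Because the code is degenerate, a substitution can be silent or conservative on one strand while creating a stop on the other. Selection can thus preserve Rev-erbα without keeping the antisense frame open.

Could the stops instead be sequencing or assembly errors? At about 60-fold depth, random errors are overwhelmingly outvoted, and several false stops would require most reads to be wrong at each of several sites. A misjoin would tend to disrupt coverage, alignment or the Rev-erbα reading frame, yet this transcript is well covered throughout and encodes a full-length, conserved protein. Neither is a credible explanation.

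She should next place the stops on her species alignment and inspect the TRα2-specific splice acceptor and reading frame in the marsupials and chicken. If these also lack an intact frame, the simplest explanation is that TRα2 arose on the placental lineage. An intact frame in both would instead favour loss on the platypus lineage, while one in marsupials alone would fit an origin before the marsupial–placental split.

That comparison will help date the change, but the straightforward reading holds: the substitutions are real, and platypus retains Rev-erbα while lacking the capacity to encode full-length TRα2 from this overlap.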